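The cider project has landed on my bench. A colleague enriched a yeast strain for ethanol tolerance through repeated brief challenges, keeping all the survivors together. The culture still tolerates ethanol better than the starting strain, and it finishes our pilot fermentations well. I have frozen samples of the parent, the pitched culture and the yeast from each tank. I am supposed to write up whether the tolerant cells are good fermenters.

I cannot yet say which cells did the fermenting. Ordinary cells may have survived the challenges, and fresh juice imposes a different selection. They could dominate the tanks even though the stock still tests as tolerant.

I need a heritable marker first. I will compare parent and enriched culture by DNA-content flow cytometry and copy-number profiling, examining distinct populations separately. Clumps and replicated genomes can mimic higher ploidy, so I will exclude aggregates and look for each population's own G2/M peak. If nothing separates them, I can barcode characterized clones for a new bench run.

The essential number is selected cells divided by total yeast, measured in the pitch and in each tank. I will confirm identity with a second marker, since yeast ploidy can shift.

A falling share would show a disadvantage in this mixture and juice. To see whether tolerant cells ferment well alone, I would isolate them, retest tolerance and pitch them separately. For now, I can report only that the enriched culture completed fermentation.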